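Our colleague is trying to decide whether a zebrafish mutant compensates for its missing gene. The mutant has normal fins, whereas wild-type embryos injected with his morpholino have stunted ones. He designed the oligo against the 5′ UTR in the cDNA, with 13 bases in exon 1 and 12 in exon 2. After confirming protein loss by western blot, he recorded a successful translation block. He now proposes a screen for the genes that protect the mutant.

The screen should wait until he knows what the morpholino does. Although its full target exists only after splicing, about 12 bases paired beside a splice site can cause intron retention. How often this happens is unknown, and the evidence is slim, but his blot cannot exclude it.

He should run RT-PCR across intron 1 at the dose that stunts fins, adding an intronic primer if the intron is long. A retained product exceeds the normal one by the intron's length. It must survive DNase, be absent without reverse transcriptase and be enriched over control-injected siblings. He should sequence it, inspect the reading frame, and measure correctly spliced RNA against a reference, since decay may conceal retention.

Next he should check paralogue splicing, because disrupting a second family member could explain the discrepancy without any compensation. A non-overlapping morpholino must also reproduce the defect. If that oligo sits inside an internal exon, even across the start codon, he should amplify between the neighbouring exons to detect skipping. Only then should he consider screening.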